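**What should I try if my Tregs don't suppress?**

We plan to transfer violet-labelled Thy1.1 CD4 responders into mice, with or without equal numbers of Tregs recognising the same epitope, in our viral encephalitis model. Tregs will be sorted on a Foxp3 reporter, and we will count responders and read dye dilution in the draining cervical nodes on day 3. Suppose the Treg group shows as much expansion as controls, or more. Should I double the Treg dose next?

**Best answer**

Before changing the dose, notice that you would be judging how fast cells are made from how many occupy a place they can leave. Any such tally grows when departures slow, even if production is falling.

Developing mouse cortex offers an example. Sister astrocytes lying side by side look newly divided, yet pairs stay common after division has nearly ended, probably because they stop moving apart.

Your control responders will divide and emigrate. Antigen-specific Tregs restrain division, but also appear to hold divided responders in the node. On day 3 that can give you more responders and greater dye dilution with Tregs, and you would dismiss a dose that works.

Keep the dose and widen the sampling. Harvest three to five mice per group on each of days 3, 4 and 5. Get absolute responder counts, excluding Tregs, and dye profiles from the draining nodes, spleen and brain. Extra divided cells in the node with fewer elsewhere suggest retention. Less dilution and lower counts across sites, with Annexin V staining unchanged, support suppressed proliferation.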